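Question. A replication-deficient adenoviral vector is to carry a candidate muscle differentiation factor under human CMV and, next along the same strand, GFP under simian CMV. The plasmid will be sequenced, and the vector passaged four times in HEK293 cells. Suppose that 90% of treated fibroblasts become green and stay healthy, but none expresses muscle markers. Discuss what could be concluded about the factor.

Model answer. Poor transduction, the commonest explanation for a negative result, is excluded by the 90% green cells. However, the test gene lies between related sequences, and the marker does not. Recombination between directly repeated sequences deletes the intervening DNA while sparing its neighbours. Here it would yield a viable vector with a hybrid promoter and GFP alone. An effective factor might therefore be dismissed when few cells had received it.

No conclusion about the factor is yet justified. Although human and simian CMV have only about 61% identity, they can recombine, probably at brief shared stretches, until the intervening gene is barely detectable after three passages. The stock should be tested by quantitative PCR, taking the retained fraction as (factor/backbone in vector) divided by (factor/backbone in plasmid). At most, that fraction is intact. If it is low, the vector should be rebuilt with human CMV, an unrelated promoter such as EF1α, and different polyadenylation signals, then verified at the working passage before the experiment is repeated.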